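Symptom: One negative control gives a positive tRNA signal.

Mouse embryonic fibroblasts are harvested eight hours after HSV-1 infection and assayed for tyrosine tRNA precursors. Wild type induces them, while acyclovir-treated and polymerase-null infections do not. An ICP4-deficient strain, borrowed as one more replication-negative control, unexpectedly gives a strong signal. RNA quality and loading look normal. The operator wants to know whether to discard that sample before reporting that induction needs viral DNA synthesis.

Likely cause: The sample may be correct. Blocking polymerase removes most viral RNA along with the new templates, so your two negative conditions share a weakness. ICP4-deficient virus overexpresses immediate-early genes and can supply more RNA despite stopping sooner.

What to do:

1. Keep the sample and verify it first. Use genome qPCR to exclude amplification by contaminating virus, and confirm induction with a different assay.

2. Rerun it with mock, wild type, and both blocks. Add existing strains individually lacking ICP0, ICP22, or ICP27, and an entry control that expresses no immediate-early genes.

3. Record genome amplification, viral gene classes, and tRNA for each. Keep precursor and mature signals separate, and expect the mature forms to move much less.

4. Sequence all conditions, including acyclovir. Start from equal total RNA, check that rRNA has not shifted, and add spike-ins ahead of depletion. Divide viral reads by spike-in reads and multiply by one million. A few protein blots cannot establish equal expression, and unequal host shutoff biases library-size normalization.

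5. Chart the stages each infection completes. If the ICP4 result holds, report that replication is not strictly required, regardless of how many polymerase blocks were negative. If it collapses and no other nonreplicating condition induces, dependence is plausible. It remains confounded unless some of those conditions attain the viral RNA levels seen with induction.

6. To look for the trigger, shortlist transcripts that exceed their polymerase-null levels in every inducing infection. Check existing deletion strains against matched parents. Do not rely on nonsense strains, which still make the message and overlapping noncoding RNAs. If all candidates are dispensable and induction follows overall viral RNA, work on the assumption that quantity matters.

Caution: Support for quantity is limited and correlational, with no known cutoff, so replicate your sequencing. Viral products could be redundant, the mutant could act by its own route, and replication could still help in ordinary infection.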